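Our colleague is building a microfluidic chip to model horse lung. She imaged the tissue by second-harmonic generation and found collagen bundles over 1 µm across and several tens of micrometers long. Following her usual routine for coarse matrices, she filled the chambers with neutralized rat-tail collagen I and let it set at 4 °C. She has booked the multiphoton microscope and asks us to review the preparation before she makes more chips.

The fiber size seen in collagen gels depends strongly on crowding during assembly, whichever microscope records it. Cold setting alone will probably leave her fibers undersized. She should include 8 kDa polyethylene glycol at 100% fractional volume occupancy, roughly 200 mg/mL final, gel for an hour at 37 °C and rinse twice with PBS. Longer chains at that occupancy yield shorter, thinner fibers, possibly through viscosity, while plain collagen is finest. Support comes from a single laboratory, so she should first compare one chip with the lung using identical image analysis.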